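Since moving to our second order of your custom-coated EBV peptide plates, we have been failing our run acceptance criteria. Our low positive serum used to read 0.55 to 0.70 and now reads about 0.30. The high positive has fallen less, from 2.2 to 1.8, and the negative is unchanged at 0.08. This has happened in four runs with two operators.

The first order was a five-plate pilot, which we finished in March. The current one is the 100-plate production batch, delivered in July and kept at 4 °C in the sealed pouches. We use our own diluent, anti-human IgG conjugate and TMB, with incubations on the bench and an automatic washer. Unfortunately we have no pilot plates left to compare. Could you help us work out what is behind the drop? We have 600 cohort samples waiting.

The likeliest cause is less accessible peptide on the production plates, from either the coating scale-up or a different peptide lot. However, your reagents have also aged or changed since March, and weaker detection can look the same, because a high positive near saturation hides much of the loss. A deteriorated low positive or a cooler bench is also possible.

I suggest these checks, with the first three in one run:

1. Compare your current conjugate and TMB with fresh ones, changing each separately and using fresh diluent. Recovery to 0.55 to 0.70 would point to the reagent you replaced.
2. Run a previously unthawed aliquot of the low positive, plus several weak or moderate sera measured on the pilot. If only the working control has dropped, replace it and freeze single-use aliquots.
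3. Let the pouches warm before opening, bring reagents to room temperature and incubate at a measured 22 to 25 °C. Wash a duplicate set by hand. If that restores the signal, check the washer settings and wash buffer.
4. Send us both lot numbers, your protocol and the raw readings from both orders, and tell us about any damaged seals or desiccant problems. We will compare the peptide lots and the coating, blocking and drying records, and check whether any pilot material was retained.

If several sera remain low with fresh reagents, the plates are the probable cause. The next step would be to compare a few of your unopened plates with a small batch freshly coated by the pilot process. If that confirms a difference, we would discuss replacement, with you testing sample plates first.

Please hold the cohort samples and keep your acceptance limits for now, as weak positives could be called negative. If time is critical, a longer serum incubation or retitrated conjugate may recover enough separation, but you would need to revalidate the cutoff. Once this is resolved, run all 600 on one plate lot and one conjugate lot, with a calibrator on every plate.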